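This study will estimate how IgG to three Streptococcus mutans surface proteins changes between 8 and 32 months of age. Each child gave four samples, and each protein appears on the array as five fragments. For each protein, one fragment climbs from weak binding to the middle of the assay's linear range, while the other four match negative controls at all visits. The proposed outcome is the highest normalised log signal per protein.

A hasty average across fragments would report only about a fifth of the responding fragment's change, because four silent spots would share the score.

Averaging is useful when a dominant fragment is high from the outset, through saturation or a biological plateau, and conceals changes in weaker fragments. Here the leading fragment starts low and moves within the linear range, and the others have no response to conceal. The maximum therefore follows the change of interest, and the analysis will proceed as proposed.

1. We will take the largest of the five normalised log signals for each protein in each sample.
2. We will model that score against age, with a random intercept for child to account for repeated sampling.
3. We will report the estimated change from 8 to 32 months with its confidence interval, adjusting significance tests for the three proteins.
4. We will identify the responding fragment beside each estimate, so that readers know which region of the protein the trend describes.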